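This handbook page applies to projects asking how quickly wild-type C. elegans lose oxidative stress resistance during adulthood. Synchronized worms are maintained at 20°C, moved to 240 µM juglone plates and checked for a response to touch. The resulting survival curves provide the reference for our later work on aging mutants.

1. **Test adult days 1, 3, 5, 8 and 12.** Resistance can peak around day 3, with day 1 worms dying sooner than day 12 worms. Endpoints alone would then conceal the decline.
2. **Log hours since the final molt.** Resistance can improve by day 2, so loose staging matters.
3. **Apply 25 µM FUdR from adulthood.** Internal hatching otherwise kills reproductive adults selectively. Repeat early juglone and heat comparisons without FUdR, which can itself alter survival.
4. **Expose staggered cohorts together on one fresh batch.** This keeps plate potency equal. Score hourly, using at least three biological replicates of twenty worms per age.
5. **Report decline from the observed peak.** The youngest group need not be the strongest.
6. **Add heat and 2–4 mM paraquat assays.** A reversal limited to juglone is assay-specific. Greater uptake by young worms is an untested explanation, and early gains can also reflect real defenses.
7. **Pilot before dropping any ages.** The reversal rests on one laboratory's work, and early trends differ between labs.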